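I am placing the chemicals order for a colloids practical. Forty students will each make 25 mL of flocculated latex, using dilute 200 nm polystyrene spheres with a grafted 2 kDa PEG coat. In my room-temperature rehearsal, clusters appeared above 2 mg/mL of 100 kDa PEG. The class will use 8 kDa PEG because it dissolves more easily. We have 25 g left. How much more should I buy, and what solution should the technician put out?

Most people would scale the dose by overlap concentration, get about 15 mg/mL, and decide that 25 g covers the class's one litre. Every student's tube would probably stay dispersed.

With this coating, short PEG needs roughly 40–50 times the mass concentration of 100 kDa PEG, possibly because small coils penetrate the grafted layer. That puts onset near 80–100 mg/mL, with no further molecular-weight conversion. Just reaching it takes 80–100 g per litre.

Budget for a 300 mg/mL stock mixed 1:1 with beads, giving up to 150 mg/mL. The class then needs 500 mL of stock, containing 150 g. Buy 250 g to cover preparation losses and a pilot.

Do that pilot before printing the handout, since the factor rests on thin evidence from one particle type. At 20 °C and the class's bead concentration, try 0, 40, 60, 80, 100, 125 and 150 mg/mL, going higher if necessary. Choose a dose comfortably above onset and check that dilution reverses it. Tell students to expect rapid settling without distinctive cluster shapes.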